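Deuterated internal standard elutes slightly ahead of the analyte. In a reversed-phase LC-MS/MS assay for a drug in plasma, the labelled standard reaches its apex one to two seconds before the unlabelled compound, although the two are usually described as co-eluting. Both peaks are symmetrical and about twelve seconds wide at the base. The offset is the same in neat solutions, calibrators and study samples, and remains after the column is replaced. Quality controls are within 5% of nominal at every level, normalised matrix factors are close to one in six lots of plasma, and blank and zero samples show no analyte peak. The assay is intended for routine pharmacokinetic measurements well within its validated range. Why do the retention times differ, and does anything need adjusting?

This is the normal deuterium isotope effect, and nothing needs adjusting. Bonds from carbon to deuterium are slightly shorter on average and less polarisable than those to hydrogen, so the labelled molecule interacts a little more weakly with the stationary phase and elutes first. The shift tends to grow with the number of deuterium atoms and also depends on their position. Because it is a property of the molecules, it persists across sample types and columns.

The offset only matters when the two compounds experience different ion suppression, for example on the steep edge of a phospholipid peak. With one to two seconds between peaks twelve seconds wide, yours overlap substantially. More importantly, normalised matrix factors near one in six lots show that the standard is compensating properly, and the QCs support that.

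Carry on with the validated method. Make sure each compound has its own expected retention time and that the integration windows cover both peaks fully. It is worth adding a sentence to the method describing the offset and citing the matrix factor results, so that a reviewer does not query it. During study runs, your usual review of internal standard areas is sufficient.

A carbon-13 or nitrogen-15 standard would co-elute more closely and is worth considering for a future assay, but these results give you no reason to switch.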